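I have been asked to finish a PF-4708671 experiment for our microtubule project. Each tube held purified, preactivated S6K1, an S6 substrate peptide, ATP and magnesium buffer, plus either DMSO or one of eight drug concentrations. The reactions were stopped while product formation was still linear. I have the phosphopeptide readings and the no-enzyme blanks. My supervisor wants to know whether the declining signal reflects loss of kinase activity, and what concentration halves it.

These readings arise as S6K1 transfers phosphate from ATP to the peptide, so within the linear range the signal above blank tracks the catalytic rate.

Could the drug be changing something else that matters? In living cells I would worry about that. There, PF-4708671 leads to extra Thr389 phosphorylation through mTORC1 and may shift S6K1 toward the nucleus, so a readout such as tubulin acetylation could fall for reasons other than lost catalysis. These tubes, however, contain purified enzyme. They have no mTORC1 to add that phosphate and no nucleus to enter, and I am measuring the reaction product itself. I can read the decline as ordinary inhibition.

I will subtract the blank from each reading and calculate percent activity as 100 times the corrected drug signal divided by the corrected DMSO signal. Then I will plot activity against log concentration, fit a four-parameter logistic curve, and check that the data define both plateaus. I will report the IC50 with its confidence interval and the ATP concentration used. The job needs nothing further.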